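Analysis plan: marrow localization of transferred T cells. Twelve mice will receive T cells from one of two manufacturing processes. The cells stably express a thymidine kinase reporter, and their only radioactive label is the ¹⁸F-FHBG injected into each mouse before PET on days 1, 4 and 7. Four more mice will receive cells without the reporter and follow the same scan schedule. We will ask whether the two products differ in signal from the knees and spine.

We will calculate percent injected dose per gram in each region, subtract the matching mean from reporter-negative mice, and compare products using a mixed model with mouse as a random effect.

Cells preloaded with ⁸⁹Zr-oxine would need more, because they release metal that inflates bone and blood readings. Controls only reveal that error. Deferoxamine, given before the cells and throughout imaging, largely removes it, apparently without stripping live cells, and deferiprone is preferred for ⁶⁸Ga. Our cells trap a fluorinated probe and carry no radiometal, so the ordinary analysis stands without chelation.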